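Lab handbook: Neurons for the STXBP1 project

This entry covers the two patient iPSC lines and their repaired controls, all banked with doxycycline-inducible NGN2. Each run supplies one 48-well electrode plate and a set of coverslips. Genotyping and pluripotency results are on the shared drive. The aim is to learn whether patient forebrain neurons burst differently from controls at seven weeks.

1. Pattern for six days before induction, because NGN2 alone specifies forebrain poorly. Use 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, changing from E6 to N2B27 after one day.
2. Wash, then drive neuronal conversion with 2 µg/mL doxycycline for two days.
3. **Replate in standard Neurobasal with B27 without vitamin A.** Starting in Plus seems convenient, but it posteriorizes even patterned neurons without silencing them. Include maturation additives, doxycycline, 10 µM Y-27632 for survival and 500 nM RO4929097 to block Notch. Renew 70% after two days.
4. Five days after replating, arrest dividing cells with 1 µg/mL mitomycin C for one hour. Replace fully with retinoid-free medium containing 100 nM RO4929097.
5. **Start Neurobasal Plus/B27 Plus only after a full week.** It then boosts firing while barely disturbing identity. Replace half every four to five days.
6. Confirm FOXG1 and TBR1 with low HOXA1 and PRPH at two weeks, since few lines have been validated. CUX1/2 and BRN2 are unsuitable because unpatterned neurons express them too.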